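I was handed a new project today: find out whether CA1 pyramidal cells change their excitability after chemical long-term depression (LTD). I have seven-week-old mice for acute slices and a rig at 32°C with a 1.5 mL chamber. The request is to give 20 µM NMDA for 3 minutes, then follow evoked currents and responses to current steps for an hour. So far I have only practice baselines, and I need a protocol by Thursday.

I need each cell to last the hour, so how I stop the NMDA matters most. Clearance follows exp(−flow × time/volume), which at 3 mL/min means 90 seconds for 95% exchange, and longer inside the slice. Depolarization relieves magnesium block, so the remainder probably keeps driving current. If I simply rinse, some cells may depolarize for good, and dropping them could leave me studying only resistant neurons. I'll cut the stimulus off with the antagonist APV, which needs a third primed line.

1. I'll take baselines at 3 mL/min in carbogenated artificial cerebrospinal fluid (ACSF) containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. I'll give 20 µM NMDA in that solution for 3 minutes.
3. I'll go straight to 100 µM APV in ACSF for 5 minutes, with line delays matched so it arrives as NMDA delivery ends.
4. I'll finish the hour in ACSF.

Threshold can creep up and spike upstrokes can slow during any long recording, so I'll compare changes against time-matched cells given only the APV step. For specificity, I'll also keep APV present throughout some inductions, which should prevent LTD.

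I expect strong depolarization and roughly four minutes of firing, followed by a stable return near rest. APV alone shouldn't move resting potential. Evoked currents should end up about a third smaller, with little loss in controls. Recovered cells may still fire less during long steps.

The evidence for washout failure is qualitative, and the separate benefits of APV, magnesium and ascorbate are unmeasured, so I'll tally failures to repolarize in each pilot group. Persistent failures mean checking when APV really arrives. Missing LTD means checking for early arrival or carryover. I also can't interpret NMDA receptor responses until the APV clears.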